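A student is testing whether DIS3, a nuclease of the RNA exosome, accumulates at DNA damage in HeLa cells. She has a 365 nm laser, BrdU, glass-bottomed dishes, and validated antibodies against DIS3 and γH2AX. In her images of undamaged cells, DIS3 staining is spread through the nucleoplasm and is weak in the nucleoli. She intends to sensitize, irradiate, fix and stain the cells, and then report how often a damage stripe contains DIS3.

Question 1. When does this kind of protocol underestimate recruitment, and does that apply here?

It tends to do so when the protein is concentrated in nucleoli, as the exosome nuclease EXOSC10 is. Bright nucleoli then overwhelm the picture, and probably little protein is available to reach the lesions. For EXOSC10, an hour in 40 nM actinomycin D before irradiation frees the protein by preferentially inhibiting RNA polymerase I, while sparing the polymerase II activity that its recruitment seems to require. The student's images, however, show that DIS3 is already in the nucleoplasm. Her ordinary protocol is the right one.

Question 2. What steps should she follow?

She should seed the cells in the glass-bottomed dishes and sensitize them overnight with 10 µM BrdU. The next day, she should draw laser stripes across the nuclei at constant settings, recording the time and position of each field and leaving some cells unirradiated. She should fix after a defined interval. Thirty minutes is a reasonable starting point, and further dishes can cover earlier times. She should then permeabilize, block, co-stain for DIS3 and γH2AX, and image all samples with the same settings. Finally, she should locate each stripe in the γH2AX channel and record whether DIS3 is enriched along it, examining 20–30 cells per preparation in each of three experiments.

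Question 3. How should she calculate and interpret the result?

For each experiment, she should divide the number of γH2AX stripes containing DIS3 by the total number of γH2AX stripes and multiply by 100. She can report the mean and spread as the frequency of detectable recruitment at that time point. No bright nucleolar pool is hiding the stripes, so the figure can be read in the usual way. Adding actinomycin D would only introduce DNA intercalation and nucleolar stress into an assay that works without it.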